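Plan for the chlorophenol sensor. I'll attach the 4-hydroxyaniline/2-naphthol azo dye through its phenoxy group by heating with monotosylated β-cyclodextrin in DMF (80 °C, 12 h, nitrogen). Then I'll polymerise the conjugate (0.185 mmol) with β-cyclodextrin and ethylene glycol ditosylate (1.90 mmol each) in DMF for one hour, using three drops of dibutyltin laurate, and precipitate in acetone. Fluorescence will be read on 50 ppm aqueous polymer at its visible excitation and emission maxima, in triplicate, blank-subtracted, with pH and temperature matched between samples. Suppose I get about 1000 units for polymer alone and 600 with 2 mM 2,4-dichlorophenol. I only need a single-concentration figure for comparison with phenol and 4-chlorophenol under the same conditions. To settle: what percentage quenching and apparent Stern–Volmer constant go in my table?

The first thing I would consider is what the synthesis does to your dye. Ethylene glycol ditosylate could alkylate the naphthol oxygen as well as cyclodextrin hydroxyls, and residual tin could bind at the hydroxyazo site, either of which might shift the spectrum or brightness. However, that hydroxyl is protected by a strong internal hydrogen bond, and heating in DMF should leave the azo linkage intact. More decisively, you measure the finished polymer at its own maxima, so any modification is present in both readings. It would affect your structural description, but the ratio remains valid provided you use one batch for all three phenols.

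The analyte could also lower the signal by absorbing light. At 2 mM, dichlorophenol absorbs strongly in the ultraviolet, but producing a 40% loss would require a combined absorbance of roughly 0.44 at your excitation and emission wavelengths in a standard cuvette. Neither the phenol nor its anion comes near that in the visible. The polymer's own absorption is common to both samples, and matching pH removes the obvious acid-base effect on the dye.

Finally, binding to cyclodextrin could deplete the free quencher. Even if the polymer were entirely cyclodextrin, 50 ppm would supply only about 0.04 mM of cavities, or roughly 2% of the dichlorophenol added. The nominal concentration is therefore fine, and it is also well below the solubility limit.

Your table should show 40% quenching, from (1000 − 600)/1000, and an apparent Stern–Volmer constant of about 3.3 × 10² M⁻¹, from (1000/600 − 1)/0.002 M. Label it as a single-point value at 2 mM with 50 ppm polymer, giving the pH, temperature and wavelengths. It is suitable for comparison with phenol and 4-chlorophenol measured the same way, without implying a linear plot or a particular quenching mechanism.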